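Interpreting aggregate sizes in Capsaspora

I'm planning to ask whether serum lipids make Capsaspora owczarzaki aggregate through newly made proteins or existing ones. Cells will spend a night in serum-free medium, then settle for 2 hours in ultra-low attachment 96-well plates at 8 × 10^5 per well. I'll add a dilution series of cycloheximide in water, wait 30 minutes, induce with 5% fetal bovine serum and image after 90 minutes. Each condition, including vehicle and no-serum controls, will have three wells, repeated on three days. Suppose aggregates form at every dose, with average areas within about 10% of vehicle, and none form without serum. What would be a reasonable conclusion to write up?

I'll follow a hypothetical new protein from serum addition to the image. It would have to be translated, folded, delivered to the surface and accumulated enough to hold cells together, all within 90 minutes. Cycloheximide blocks the first step, whether the message is new or stored, while leaving existing proteins available for activation or trafficking.

Could the drug be lost before reaching the ribosome? It is water-soluble, stable over two hours and remains in the well, so serum is unlikely to remove much. Capsaspora might exclude it or have resistant ribosomes, as some yeasts do. However, it is a small, permeant molecule with a highly conserved target, and these amoebae have no cell wall. To leave areas within 10% at every dose, substantial translation would probably have to persist even at the top. I think that unlikely if the series reaches the usual strongly inhibitory range, roughly 100 µg/ml. Measuring labelled amino acid incorporation would document the block.

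At the last step, mean area leaves out cells that never join an aggregate. Could I be seeing passive piles in a non-adhesive well? The no-serum wells argue against that, and a large loss of participating cells should be obvious in the images.

I would write that serum-induced aggregation is insensitive to cycloheximide over the tested range, indicating that its first 90 minutes rely on existing proteins. I would leave later maintenance open, and say "serum-induced", since whole serum does not single out lipids.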